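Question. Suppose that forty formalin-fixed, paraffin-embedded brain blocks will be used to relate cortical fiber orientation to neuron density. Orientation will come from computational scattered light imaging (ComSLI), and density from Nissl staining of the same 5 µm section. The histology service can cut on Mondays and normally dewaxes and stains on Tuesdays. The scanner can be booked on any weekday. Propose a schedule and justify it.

Model answer. Mismatch between neighboring sections is no concern, because both measurements come from one section. However, that section passes through several physical states, and one measurement relies on its optical properties. Where contrast comes from the refractive index difference between an object and its medium, replacing the medium can hide an object that is still intact.

Here the objects are cortical fibers, and the medium is paraffin, which probably enhances their scattering. Scanning after Tuesday's processing would yield fewer cortical orientations, and the gaps could be mistaken for sparse or disordered fibers. The underlying white matter would still look good and give no warning.

Scanning must therefore fall between cutting and dewaxing. On the limited evidence available, waxed sections reveal both gray and white matter orientations, dewaxed ones reveal only white, and staining recovers just part of the loss. Cut on Monday, dry below the melting point of the wax, and ask the service to hold the slides. Scan them in paraffin from Tuesday to Friday, setting exposure on the waxed sections because stained-slide settings may saturate. Release each slide for the following Tuesday's staining only once its cortex shows clear peak pairs and locally coherent orientations.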